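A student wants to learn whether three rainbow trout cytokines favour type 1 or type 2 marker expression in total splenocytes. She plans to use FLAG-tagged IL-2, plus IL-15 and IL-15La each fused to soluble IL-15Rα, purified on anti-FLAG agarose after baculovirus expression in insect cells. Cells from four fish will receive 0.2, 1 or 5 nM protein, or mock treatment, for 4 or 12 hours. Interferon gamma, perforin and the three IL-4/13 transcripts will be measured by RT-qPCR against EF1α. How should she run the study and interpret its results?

The useful comparison is between the cytokines, since each is tested on the same cells against the same markers. Insect cell preparations can carry traces of viral or host material, and their glycans differ from those of trout, so it is fair to ask whether production could explain a response. However, all three proteins share the host, tag and affinity purification, and are then diluted to nanomolar levels. Residual material would tend to give a similar inflammatory or antiviral response across preparations. It is an unlikely explanation for one protein favouring interferon gamma while another favours IL-4/13, especially when both carry the same receptor chain. Altered glycans are more likely to affect potency than to reverse that preference. The planned comparison is therefore sound.

She should split each fish's splenocytes across all treatments, match the buffer in the mock, and harvest a mock at both 4 and 12 hours, because expression drifts in culture. After checking primer efficiencies and that EF1α is steady, she should express each transcript relative to the same fish's time-matched mock. Statistics belong on the paired ΔCt values, with four fish as the replicates and each fish shown. The three IL-4/13 transcripts should be reported separately, as they need not move together.

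Convincing responses will recur across fish and generally grow with dose, although they may plateau or appear at only one time. Because these are total splenocytes, the results will describe the whole population's expression without identifying the responding cells.

She should run the study as planned. A cytokine that mainly raises interferon gamma and perforin favours type 1 markers, and one that mainly raises IL-4/13 favours type 2. Raising both sets indicates a mixed response, and raising neither means no detectable effect at these doses and times.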